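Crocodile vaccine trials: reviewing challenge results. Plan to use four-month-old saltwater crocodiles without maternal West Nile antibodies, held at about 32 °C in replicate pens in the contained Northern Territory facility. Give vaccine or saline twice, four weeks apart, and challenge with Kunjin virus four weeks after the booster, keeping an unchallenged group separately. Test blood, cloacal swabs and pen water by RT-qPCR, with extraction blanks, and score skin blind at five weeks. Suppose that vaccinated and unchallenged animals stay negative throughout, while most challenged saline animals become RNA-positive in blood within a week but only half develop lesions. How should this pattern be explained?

Kunjin virus circulates naturally in Northern Territory mosquitoes, so it is worth asking whether any of these infections came from outside the experiment. For that to explain the result, infected mosquitoes would have to enter a contained facility and infect most of the challenged saline animals within the same week, while missing the unchallenged group throughout. The unchallenged animals act as sentinels, and they stayed negative. Viral RNA also appeared just when the challenge should produce it. Wild exposure is therefore not a credible explanation, and stray infection of vaccinated animals would in any case tend to make the vaccine look worse.

The pattern means that the challenge worked and the vaccine protected. Most saline animals developed detectable virus in blood, whereas vaccinated animals given the same challenge had none, and showed neither detectable shedding nor skin lesions. The likely mechanism is neutralising antibody, raised by the first dose and boosted by the second, which stopped the virus before it could spread through the blood to the skin. Negative RT-qPCR results show that any replication stayed below detection at the times sampled, although they do not prove that none occurred.

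Lesions in only half of the saline animals are consistent with this reading. Infection does not always produce visible disease. The small skin lesions, known as pix, reflect local infection and inflammation, and their development varies with the amount of virus reaching the skin and each animal's response. A crocodile can therefore be RNA-positive in the first week and have an unmarked hide at five weeks. Blood RNA is the more sensitive measure of infection, while the blind skin score measures the damage that matters commercially.

Report the two outcomes separately, by group and pen. Under these conditions, two doses prevented detectable viraemia and skin lesions following challenge four weeks after the booster.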